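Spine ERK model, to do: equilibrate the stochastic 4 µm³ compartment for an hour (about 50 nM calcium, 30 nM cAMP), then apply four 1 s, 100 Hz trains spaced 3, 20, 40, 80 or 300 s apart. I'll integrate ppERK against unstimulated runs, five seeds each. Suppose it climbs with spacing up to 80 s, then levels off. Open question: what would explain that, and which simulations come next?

I picture myself as ERK in this compartment. After an hour near baseline, a train brings calcium and cAMP, upstream activators switch on, and I am phosphorylated over the following minutes. If another train comes 3 s later, it finds those activators still occupied or saturated and adds little. After 80 s, they have partly reset, so it can deliver a fuller push.

Would I behave differently in a smaller, noisier space? At 4 µm³, 1 nM is about 2.4 molecules, giving roughly 120 free calcium ions and 70 cAMP molecules at rest. A real spine holds far fewer, but these trains drive large signals that my slow cascade averages. Noise would have to trigger something like a bistable switch to reorder the intervals, and nothing here suggests one.

I also wonder whether I am still active when counting stops. The 300 s protocol lasts about 15 minutes, so truncation could flatten the curve. Integrating every run through its return to baseline removes that concern.

My reading is that closely spaced trains saturate a shared upstream step, while by about 80 s they contribute nearly independently, producing the plateau. I would next simulate one train and check whether the plateau approaches four times its integral. An excess would indicate cooperation between trains. Then I would track CaMKII, Ras, Rap1 and PKA, disable the calcium and cAMP branches separately, and vary the leading candidate's recovery rate, which should shift the plateau's onset. Adding 60, 120 and 180 s intervals would locate that onset.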